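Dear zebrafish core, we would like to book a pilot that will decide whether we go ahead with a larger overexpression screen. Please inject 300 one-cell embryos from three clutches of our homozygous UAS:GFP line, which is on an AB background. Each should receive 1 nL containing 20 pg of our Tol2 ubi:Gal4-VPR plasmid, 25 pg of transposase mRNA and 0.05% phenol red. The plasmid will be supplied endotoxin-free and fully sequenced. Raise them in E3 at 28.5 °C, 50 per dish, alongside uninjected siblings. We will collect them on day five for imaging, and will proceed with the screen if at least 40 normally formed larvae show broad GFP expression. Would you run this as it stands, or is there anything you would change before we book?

The injection volume, phenol red, transposase dose and rearing density are all routine, and a sequenced, endotoxin-free plasmid removes most concern about the preparation. Homozygous parents give every embryo a reporter. UAS repeats can become silenced over generations, but nothing you describe points to that, and three clutches give some protection. Mosaicism will limit broad expression, although you need only 40 of 300, about 13%, which would be reasonable for a harmless construct.

The cargo is where I hesitate. Around 20 pg is a customary Tol2 dose for fluorescent reporters and tissue-restricted drivers. VPR combines VP64, p65 and Rta, and was built to maximize activation in cultured cells. You would be expressing it throughout a developing embryo, from early stages through day five. Strong activation domains can sequester transcriptional machinery, and even Gal4-VP16 can disrupt zebrafish development when widely expressed. A tolerable amount of DNA may therefore encode an intolerable amount of this protein.

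Would mosaicism rescue you? It might keep larvae alive, but your criterion requires normal form and broad expression in the same animal. The risk is that broadly expressing embryos deform or lose their expressing cells, leaving healthy larvae with sparse GFP. I can't say that will happen at 20 pg. If it did, though, one dose examined only on day five against uninjected siblings would not distinguish driver toxicity from poor delivery or a weak reporter, and you might abandon a workable screen. Simply lowering the dose for everyone is also a gamble, since less plasmid usually means patchier expression.

I would therefore amend the booking. Keep the 300 embryos at 20 pg and add about 100 each at, say, 5 and 10 pg, dividing every clutch across doses and holding the rest of the mix constant. Have us also score GFP breadth and morphology on day one, separating the broad expressers so that their fate is known on day five. Proceed if any dose meets your threshold as a proportion of embryos injected. I'm unsure which dose will do best, but confident that this version gives you a sounder basis for the decision.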